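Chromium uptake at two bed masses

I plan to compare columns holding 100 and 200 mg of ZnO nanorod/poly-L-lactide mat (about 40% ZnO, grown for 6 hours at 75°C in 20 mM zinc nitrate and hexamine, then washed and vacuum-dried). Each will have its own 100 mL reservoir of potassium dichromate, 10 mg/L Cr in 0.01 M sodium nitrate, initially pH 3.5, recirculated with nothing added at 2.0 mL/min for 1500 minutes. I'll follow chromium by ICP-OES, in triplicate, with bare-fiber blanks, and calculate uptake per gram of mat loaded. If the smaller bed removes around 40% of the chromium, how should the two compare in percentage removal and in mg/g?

Each reservoir contains 1.0 mg of chromium, so 40% removal by 100 mg of mat is 4 mg/g, leaving 6 mg/L. The run circulates 30 reservoir volumes, giving both beds ample contact.

ZnO dissolves in acid, so could the beds be lost, or end up working at different pH values? The free acid and hydrogen chromate together supply roughly 0.05 mmol of protons, enough to dissolve at most about 2 mg of ZnO. The beds contain 40 and 80 mg. Both will remain largely intact, and both have enough excess ZnO to bring their reservoirs to a similar, near-neutral pH. The uptake values will reflect that drift from pH 3.5, but the comparison holds.

Doubling the mat doubles the sites available for the same amount of chromium. If those sites stayed saturated, removal would double to 80% and uptake would remain at 4 mg/g. If uptake were instead proportional to the remaining concentration, the ratio of bound to dissolved chromium would double from 0.67 to 1.33, giving 57% removal and 2.9 mg/g. Ordinary adsorption should fall between those cases.

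The 200 mg bed should therefore remove a larger percentage, roughly 55–75% against 40%, while taking up less per gram, roughly 3 to just under 4 mg/g against 4 mg/g.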